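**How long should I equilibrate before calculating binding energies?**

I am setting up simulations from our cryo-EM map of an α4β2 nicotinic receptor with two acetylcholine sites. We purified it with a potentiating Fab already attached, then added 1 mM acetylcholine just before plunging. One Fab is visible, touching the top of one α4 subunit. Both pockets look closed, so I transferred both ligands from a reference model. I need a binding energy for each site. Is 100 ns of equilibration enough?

**Best answer:** Check your ligand count first. A potentiator added before agonist can apparently shut the contacted subunit's pocket from a distance, so that α4 site may be closed but empty, even at 1 mM. Refine without symmetry, contour on acetylcholine at the untouched site, and inspect the contacted site at the same level, confirming comparable side-chain detail. If density is missing, remove the copied ligand, or you will simulate a complex you never observed. Evidence for this effect is limited, so test it with grids made by adding acetylcholine first.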